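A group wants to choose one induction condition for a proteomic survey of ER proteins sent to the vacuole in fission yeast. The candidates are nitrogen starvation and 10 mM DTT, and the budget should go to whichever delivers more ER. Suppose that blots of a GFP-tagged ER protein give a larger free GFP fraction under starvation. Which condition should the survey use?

The usual choice is the larger cleaved fraction, but this assumes that both treatments digest delivered cargo equally well.

Let C be the fraction of reporter captured, F the fraction of that delivered, and P the fraction of delivered reporter cleaved. Ignoring loss of GFP itself, the blot reports C × F × P. The survey needs C × F. Autophagosome counts in fusion-defective cells reflect only C.

These readouts need not agree. In fission yeast, DTT can produce more membrane-containing autophagosomes than starvation despite less cleavage, a finding based on just one comparison across different strains and times. A lower P would make blots understate delivery, while a lower F would make counts overstate it. Either explanation is possible, and vacuolar fluorescence estimates C × F under both.

So image and blot the same wild-type reporter cultures after 12 and 24 hours of each treatment. Outline vacuoles with Cpy1-mCherry and divide vacuolar GFP by whole-cell GFP. Reduced cleavage with undiminished delivery implicates P, whereas a fall in both means less delivery. Try the survey first under the treatment with the higher vacuolar fraction.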